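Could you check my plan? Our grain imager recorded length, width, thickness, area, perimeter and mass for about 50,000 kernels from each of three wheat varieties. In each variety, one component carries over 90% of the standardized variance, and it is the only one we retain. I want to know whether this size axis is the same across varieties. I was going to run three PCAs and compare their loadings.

Go ahead. Separate PCAs can understate sharing when each absorbs sampling noise or when rotation mixes several components, and that calls for a joint fit with loadings constrained to match. Your single dominant component leaves nothing to rotate, and that many kernels will pin it down precisely.

Standardize within varieties, extract each first component, and align the signs. For each pair of loading vectors, calculate Tucker congruence, Σab/√(Σa²·Σb²). Read .95 or above as essentially the same axis. A lower value here reflects a real difference, so inspect which loadings disagree.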